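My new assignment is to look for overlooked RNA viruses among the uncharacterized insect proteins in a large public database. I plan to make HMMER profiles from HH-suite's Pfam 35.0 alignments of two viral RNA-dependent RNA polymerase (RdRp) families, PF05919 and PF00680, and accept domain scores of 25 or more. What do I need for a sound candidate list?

I need a competing reverse transcriptase (RT) profile. At this cutoff, these two profiles return mostly RT-like proteins, so trusting their names could inflate my list about tenfold. The RT-like sequences within both alignments are probably responsible.

I'll make a tree of each alignment, recognize the RdRp group by its named RdRps and the RT group by its maturases and group II intron proteins, and build a profile per group. Others have used this approach, though without counting the real RdRps lost. I'll rescore every hit and list only those scoring higher against RdRp.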